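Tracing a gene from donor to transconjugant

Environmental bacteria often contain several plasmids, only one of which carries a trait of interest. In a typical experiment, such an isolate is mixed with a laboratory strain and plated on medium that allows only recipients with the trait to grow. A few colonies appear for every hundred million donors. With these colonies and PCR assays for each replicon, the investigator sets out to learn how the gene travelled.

At such frequencies, colonies may contain rearranged plasmids, and even two recA⁻ E. coli recipients can yield different kinds. Sampling one strain deeply cannot expose this bias. Mate the same donor cultures with two or three recipient lineages and type 20–30 colonies from each. Support for the effect is uneven, so compare recipients to see whether it applies.

Afterwards, transform every product type into a common plasmid-free host and repeat the mating, using a common recipient and the original one. A steep rise in frequency points to a rare rearrangement followed by efficient conjugation.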